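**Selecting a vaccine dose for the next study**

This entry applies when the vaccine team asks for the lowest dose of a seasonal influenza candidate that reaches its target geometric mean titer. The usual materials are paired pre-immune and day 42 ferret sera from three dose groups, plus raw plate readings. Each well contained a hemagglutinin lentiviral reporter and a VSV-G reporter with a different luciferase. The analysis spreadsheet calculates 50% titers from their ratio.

1. **Plot VSV-G alone before comparing doses.** Ferret sera can neutralize it nonspecifically, even after heating and receptor-destroying enzyme. Use 100 × (serum well − background) / (no-serum well − background).
2. **Abandon the ratio if VSV-G falls as serum concentration rises.** Apparent infectivity is true infectivity divided by the standard's surviving fraction. Losing half the standard makes 30% read as 60%, so titers shrink and an adequate dose can appear to fail.
3. **Recalculate affected titers against no-serum wells.** These provide a reference that serum cannot alter.
4. **Examine the paired pre-immune curves.** They should spare the target. Inhibition calls for a check on residual inhibitors or prior exposure.
5. **Pilot RdPro, a modified RD114 envelope, for any repeats.** Test several immune and pre-immune sera at every dilution under our assay conditions, because the supporting evidence is thin. Require values within no-serum scatter and no trend. VSV-G that meets these criteria can stay.
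6. **Choose the dose last.** Calculate group geometric means from the checked titers, since averaging cannot remove a shared bias.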